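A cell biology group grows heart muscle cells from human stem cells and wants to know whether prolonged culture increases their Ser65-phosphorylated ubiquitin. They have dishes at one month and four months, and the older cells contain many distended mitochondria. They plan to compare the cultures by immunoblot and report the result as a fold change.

A blot reports what was present multiplied by the share that reached the gel. Call the true amounts A(old) and A(young), and their recoveries r(old) and r(young). For equal starting material:

Measured fold change = [A(old) / A(young)] × [r(old) / r(young)].

The answer is correct only when the recoveries match. In a mitochondrial isolation, recovery depends on organelle size and integrity, which differ between these cultures. If the older cells' marked mitochondria were recovered half as well, a true doubling would vanish. Dividing by ATP5A cannot repair this if the lost organelles contain little of it.

Solubilising first removes the dependence on sedimentation. Lyse whole cells in ice-cold RIPA with protease and phosphatase inhibitors, clear only afterwards, blot equal protein and normalise to a total-protein stain. Verify the signal by its sensitivity to USP2.

Enrichment masks accumulation in parkin-null flies, but may or may not do so here. To find out, compare total lysate with each pellet and supernatant at both ages, accepting enrichment only if the difference is preserved.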